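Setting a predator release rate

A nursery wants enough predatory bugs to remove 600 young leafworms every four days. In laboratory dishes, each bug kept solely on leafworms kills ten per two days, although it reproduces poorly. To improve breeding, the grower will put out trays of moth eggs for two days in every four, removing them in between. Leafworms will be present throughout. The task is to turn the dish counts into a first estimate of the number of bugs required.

Correct the kill rate before dividing. The dish counts suggest 30 bugs, but describe undernourished animals. Egg-fed bugs largely ignore poor prey, even during short gaps without eggs. Multiply baseline consumption by about 0.3 between egg feeds and 0.1 while eggs are present. Each bug then kills 3 + 1 = 4 leafworms per cycle, so about 150 are required, before allowing for searching on plants. These multipliers have limited laboratory support. Check them by counting kills over several cycles of the intended regime, with predator-free controls.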